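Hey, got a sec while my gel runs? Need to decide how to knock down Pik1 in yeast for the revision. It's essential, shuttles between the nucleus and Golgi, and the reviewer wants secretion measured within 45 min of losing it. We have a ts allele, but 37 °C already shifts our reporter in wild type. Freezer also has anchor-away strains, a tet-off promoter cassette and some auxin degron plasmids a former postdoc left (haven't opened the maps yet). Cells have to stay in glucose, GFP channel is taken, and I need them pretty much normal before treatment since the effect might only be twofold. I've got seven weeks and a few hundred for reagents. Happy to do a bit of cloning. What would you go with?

I'd use the auxin degron, specifically OsTIR1(F74G) with 5-adamantyl-IAA or 5-Ph-IAA. It works in glucose at your normal temperature, often clears proteins within 30 minutes, and causes much less degradation before treatment than wild-type TIR1, which matters for a twofold effect. Tet-off takes hours, and anchor-away could leave you with an active kinase that still reaches the Golgi.

Open those maps today and check for the F74G mutation and a tag without GFP. If the TIR1 is wild type, mutate it or order a yeast F74G construct from Addgene. F74A with 5-adamantyl-IAA is also good. A plasmid and the ligand should fit your budget.

Integrate a single copy of TIR1 under a moderate promoter such as ADH1. The very strong TDH3/GPD promoter can increase loss before treatment without improving depletion. Then tag endogenous PIK1 at the C terminus with mIAA7 or AID* plus FLAG, as mAID tends to be leakier. Allow three weeks to build and verify two independent clones. Check that untreated growth and secretion match the parent, and that ligand stops growth. Then add 0.5 µM 5-adamantyl-IAA (or 1 µM 5-Ph-IAA) to log-phase cells and blot at 0, 10, 20, 30 and 45 minutes.

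For the assay, include DMSO alone and a TIR1-only strain with ligand. If you're collecting secreted reporter, move cells into fresh, prewarmed medium with ligand once Pik1 is gone, so earlier secretion doesn't mask the effect.

If the tag impairs function, move it to the N terminus, keeping the native promoter. If untreated cells lose Pik1, use estradiol-inducible TIR1, switched on about an hour beforehand. Should neither work by week four, fall back on the ts allele at its lowest restrictive temperature, alongside an identically shifted wild type.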